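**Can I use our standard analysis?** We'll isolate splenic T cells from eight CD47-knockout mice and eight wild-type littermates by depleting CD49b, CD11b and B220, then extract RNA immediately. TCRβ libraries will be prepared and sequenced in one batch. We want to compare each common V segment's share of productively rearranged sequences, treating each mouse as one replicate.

**Best answer:** Most people would ask about batch effects, but your libraries are all processed together. More interesting is the reliance on a removal step, since anything it spares can contribute to a pooled measurement. Gene deletion with PLZF-Cre, for instance, leaves some developing immune cells undeleted and others with lingering protein, possibly explaining why a needed receptor looks dispensable.

Your depletion spares immature NK cells lacking those three markers, and knockouts have more. That matters when results are expressed per total cell, or when the NK cells divide in culture.

Their RNA will probably be in your tubes too. But NK cells make no productively rearranged TCRβ, so they enter neither your numerator nor your denominator. Calculate the shares for each mouse, compare genotypes, and correct for testing multiple segments as usual.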